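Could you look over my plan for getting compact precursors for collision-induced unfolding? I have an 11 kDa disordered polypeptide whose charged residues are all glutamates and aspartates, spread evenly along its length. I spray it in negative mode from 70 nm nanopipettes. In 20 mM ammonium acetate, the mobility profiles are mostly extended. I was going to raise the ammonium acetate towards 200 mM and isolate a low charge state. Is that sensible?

Yes, go ahead with the higher concentrations. Raising ionic strength works against you when a disordered chain is held compact by attraction between oppositely charged regions, because screening releases those contacts. Your charged residues are all acidic, so there is no basic region to form them. Your chain's charges repel one another, and screening should let it contract.

Prepare samples in 20, 50, 100 and 200 mM ammonium acetate at the same pH and protein concentration. Spray replicates with the same emitter size and gentle source settings, recording mobility for every charge state.

Normalise each state's collision cross section distribution to unit area, multiply it by that state's share of the spectral intensity, and add the results. This captures population moving between charge states, which a single peak would hide. I cannot predict how much contraction will survive into your ions, so let this series decide.

Take the buffer that gives the largest compact fraction with a stable spray. Then isolate an intense, low-charge ion whose measured mobility is compact, and run your collision energy ramp.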